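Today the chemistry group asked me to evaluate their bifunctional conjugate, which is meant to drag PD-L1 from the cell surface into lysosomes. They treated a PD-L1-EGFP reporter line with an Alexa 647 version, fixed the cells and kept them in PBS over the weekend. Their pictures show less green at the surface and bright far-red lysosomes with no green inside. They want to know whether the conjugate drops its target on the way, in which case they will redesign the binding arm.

I should permeabilize fixed cells at neutral pH and look again before anyone redesigns anything. EGFP's fluorescent fraction is approximately 1/(1 + 10^(6 − pH)), leaving under a tenth glowing at pH 5, while Alexa 647 stays bright. A weekend in PBS after fixation is no assurance that the green has come back.

1. I will mark lysosomes with a one-hour dextran pulse and a six-hour chase, choosing a fixable form that will not wash out.
2. I will repeat their treatment in duplicate dishes, adding untransfected cells for autofluorescence and conjugate-free cells for baseline delivery.
3. All dishes will get 15 minutes in 4% paraformaldehyde.
4. For the decisive step, one set will get 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. The other will stay unpermeabilized.
5. I will stain the opened cells for LAMP-1, then image both sets in neutral buffer with acquisition and display settings locked.
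6. I will subtract background and compare EGFP within dextran-positive compartments throughout. Switching to LAMP-1 for one set would bring in late endosomes, where better GFP survival could mimic recovery.

If green emerges, the tag reached lysosomes and was concealed. An excess over conjugate-free cells would credit the compound with delivering it.

If it stays dark, the tag could have been digested, which detergent cannot reverse. I would try PD-L1 staining and uptake with lysosomal protease inhibitors before blaming the binding arm. My report would say "not detected" and specify which cells were permeabilized.

Either way, I will follow total PD-L1 for 24 hours by immunoblot, using an antibody that does not compete with the conjugate. Falling levels would support degradation, but delivery can occur without clear net loss.

The basis for unmasking is qualitative and may not extend to this target. Persistent acidity is unproven, and the influence of storage time is unknown, so I will store both sets equally long and let the paired dishes decide.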